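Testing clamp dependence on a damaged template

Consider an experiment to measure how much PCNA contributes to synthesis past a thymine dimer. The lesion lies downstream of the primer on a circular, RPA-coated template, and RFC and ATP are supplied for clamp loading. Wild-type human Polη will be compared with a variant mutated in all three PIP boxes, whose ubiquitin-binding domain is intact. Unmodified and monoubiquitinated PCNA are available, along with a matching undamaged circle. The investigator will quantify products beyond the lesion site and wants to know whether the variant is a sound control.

A variant that lacks its clamp-binding motifs is easily assumed to be indifferent to the clamp. On undamaged, RPA-coated circles with RFC, however, this variant extends less with PCNA than without it. Monoubiquitinated PCNA also inhibits it, since the ubiquitin-binding domain needs at least one PIP box to give net stimulation. The loaded clamp may obstruct the primer end, or RFC retained with it may be responsible, but the cause is unresolved.

Whether the inhibition holds on damaged DNA is not established. The protein should therefore be judged on the undamaged circle, and its response on the lesion template measured alongside.

1. For each template, combine 1.3 nM DNA, 364 nM RPA and 10.4 nM RFC at pH 7.5, with 50 mM NaCl, 10 mM magnesium chloride, 1 mM ATP and 0.1 mM of each dNTP.

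2. Provide no clamp, 20 nM PCNA trimer or 20 nM monoubiquitinated trimer.

3. Add wild type or variant at 0.25, 0.5 and 1 nM, and allow 10 minutes at 30°C.

4. Confirm that products without clamp are plentiful enough to reveal a reduction, and compare basal activity with a reference preparation.

5. Express each result relative to the no-clamp reaction containing the same enzyme, at the same concentration, on the same template. Comparison with wild type alone cannot distinguish lost stimulation from inhibition.

6. Examine the undamaged circle first. Unstimulated wild type means that the assay needs attention. A flat or stimulated variant means that its identity and the conditions should be verified before it is discarded.

If wild type rises on undamaged DNA while the variant has normal basal activity and falls with both clamps, retain the variant, although its identity and purity still need separate evidence. Use it in the bypass experiment, and report whichever direction the damaged template gives against its own baseline.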